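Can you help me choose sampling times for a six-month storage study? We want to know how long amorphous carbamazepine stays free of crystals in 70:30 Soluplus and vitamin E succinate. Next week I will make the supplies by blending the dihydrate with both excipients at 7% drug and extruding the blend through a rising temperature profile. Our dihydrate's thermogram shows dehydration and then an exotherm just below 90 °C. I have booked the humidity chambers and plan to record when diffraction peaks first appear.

Change how you make the supplies before fixing the schedule. In that blend, the dihydrate can lose water, become disordered and crystallize again while the carrier is still stiff. Surviving crystals may escape diffraction and grow during storage, so you would mistake a manufacturing defect for instability of the amorphous product.

Melt the excipients alone at 140 °C, then bring the barrel down to about 60 °C from the drug port onward. Confirm that the melt itself is well below the exotherm. Deliver fully hydrated drug through a second feeder, with a 90° kneading block immediately following it. For each 100 g of dry product, feed 7 / (1 − 0.132), or 8.06 g, of dihydrate.

Admit a batch to the chambers only when polarized light microscopy shows no crystals. If it fails, improve the mixing first. Measure its residual water too.

You can then sample at zero, two weeks, and one, three and six months, repeating microscopy, diffraction and water content. Storage stability for this process is not established, so keep spare samples for extra early checks.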